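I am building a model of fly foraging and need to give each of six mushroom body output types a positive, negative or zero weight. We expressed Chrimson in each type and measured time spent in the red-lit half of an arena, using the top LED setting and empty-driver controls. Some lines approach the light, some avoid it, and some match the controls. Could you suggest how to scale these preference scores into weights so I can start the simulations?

An activation score belongs to a neuron at a particular light dose. The same cell type can promote approach at one intensity and avoidance at another, or have an effect in dim light that disappears at the top setting. No rescaling will repair a wrong sign or a false zero, so establish those before fitting weights.

1. Most importantly, retest all six types at 1, 5, 20 and 100 percent, including the apparently neutral ones. Run empty-driver flies at each intensity, because their own response to light can shift between avoidance and attraction. Widen the range for any line that responds only at an extreme.
2. Measure irradiance at the arena floor. Note pulse rate, duty cycle and exposure time, keep them constant, and use the light only during the choice period. Multiply peak irradiance by duty cycle to get the mean.
3. Define w(i, d) as the mean preference of type i at dose d minus the control mean at d. Give each value a confidence interval, correct for the number of comparisons, and test each type's genotype-by-dose interaction.
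4. Review the tracks. A fly that stalls on the lit side can appear attracted, so conditions that impair walking should not supply weights.
5. Confirm effective doses in new flies, ideally recording the cells at effective and ineffective doses. Equal light need not produce equal activity across drivers.
6. Assign a single sign only where the replicated effects agree. Use zero only where effects are negligible throughout. Where the sign reverses, simulate both alternatives and state which predictions depend on the choice.

Publish the complete table with the model. Reversals have been documented too narrowly for me to predict whether your lines will show them, and there is no universally correct intensity, so do not simply substitute the dimmest scores for the brightest.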